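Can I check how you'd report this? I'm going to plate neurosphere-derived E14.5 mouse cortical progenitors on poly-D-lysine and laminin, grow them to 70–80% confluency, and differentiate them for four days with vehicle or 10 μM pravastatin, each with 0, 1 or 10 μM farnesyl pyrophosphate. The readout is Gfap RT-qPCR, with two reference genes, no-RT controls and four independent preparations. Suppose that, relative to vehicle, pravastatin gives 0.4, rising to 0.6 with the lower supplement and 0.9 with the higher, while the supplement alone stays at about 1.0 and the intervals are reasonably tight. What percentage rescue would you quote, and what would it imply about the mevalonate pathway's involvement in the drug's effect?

I'd quote about 83% rescue at 10 μM farnesyl pyrophosphate and 33% at 1 μM, and say that pravastatin lowers Gfap mRNA largely by restricting the mevalonate pathway.

The drug takes you from 1.0 to 0.4, so there is 0.6 to recover. The lower dose restores 0.2 of that and the higher restores 0.5. I'd calculate this within each of the four preparations and give the interval, which may well include complete rescue.

Could the supplement just be raising Gfap independently and masking the drug's effect? If so, I'd expect it to raise Gfap in the vehicle cultures too, and those stay at 1.0. A dose-dependent recovery seen only under inhibition is what you'd expect from replacing a depleted metabolite downstream of HMG-CoA reductase.

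Farnesyl pyrophosphate feeds both sterol synthesis and protein prenylation, so the result implicates the pathway without choosing a branch. I'd write, "Farnesyl pyrophosphate dose-dependently reversed the pravastatin-induced reduction in Gfap mRNA, by approximately 83% at 10 μM, supporting a mevalonate-dependent effect."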